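An antibody blot is often used to detect protein cleavage, by showing a smaller band appearing. Yet in some cells with damaged DNA, the apparent fragment of focal adhesion kinase is newly synthesised FRNK, which duplicates the kinase's tail. Neither its size nor a tail-binding antibody exposes the substitution.

Sequencing is used to count antiviral small RNAs by their characteristic length. During infection with the virus LCMV, that tally can include other short pieces, probably ends of viral messages. Both methods apply an entry test that more than one molecule can pass.

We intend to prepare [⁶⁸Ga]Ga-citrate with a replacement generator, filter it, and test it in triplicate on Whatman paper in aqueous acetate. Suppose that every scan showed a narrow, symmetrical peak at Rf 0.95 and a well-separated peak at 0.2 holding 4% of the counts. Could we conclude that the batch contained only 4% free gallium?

This reading equates two peaks with two species, although things that migrate alike can merge into one tidy, reproducible peak.

- **The entry test** is band size, RNA length or, here, Rf.
- **The intended entrant** is a cleavage fragment, an antiviral RNA or gallium citrate.
- **The unintended entrant** is FRNK, a stray RNA piece or free gallium, which on this paper can travel to 0.95 as well as 0.2.

Thus the slow peak may be only part of the free gallium, and 96% purity is a ceiling. RNA reads can be re-sorted by sequence, but these counts carry no such tag, so reintegration won't help.

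Repeat the test on iTLC-SG silica strips in aqueous sodium acetate and acetic acid, each 0.1 M. Look for free gallium near Rf 0.1 and citrate near 0.9. This behaviour may not hold in every laboratory, so first require eluate alone to give just the near-origin peak. Then distinguish colloid from free gallium using a second iTLC-SG strip in acid-citrate-dextrose, where only colloid stays behind.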